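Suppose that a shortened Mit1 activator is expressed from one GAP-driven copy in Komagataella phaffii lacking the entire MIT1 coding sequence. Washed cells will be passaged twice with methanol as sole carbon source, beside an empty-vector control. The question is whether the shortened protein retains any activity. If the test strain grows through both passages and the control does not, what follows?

Carried-over glucose cannot explain the growth, since the cells are washed and passaged and the control fails.

The design does substitute a constitutive promoter for an inducible one, which can leave a protein scarce just when it is needed. One GAP-driven copy of even full-length MIT1 gives weak target expression and slow methanol growth, and two restore growth without the normal concentration response. Anyone seeking native performance must therefore titrate dosage against the induced level and track formaldehyde.

To mislead here, however, the shortage would have to produce a false positive. Scarcity can make a working activator look poor, but cannot make an inactive one work. Since the question is only whether any activity remains, the ordinary reading stands, with no dosage series needed: the shortened Mit1 is active, even if its single GAP-driven copy supports only slow growth.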